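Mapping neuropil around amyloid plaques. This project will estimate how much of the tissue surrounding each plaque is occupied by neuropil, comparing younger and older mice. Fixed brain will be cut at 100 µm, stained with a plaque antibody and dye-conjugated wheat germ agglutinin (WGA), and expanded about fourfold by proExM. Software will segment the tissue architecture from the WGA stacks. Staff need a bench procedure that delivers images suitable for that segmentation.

Settle the WGA channel before processing the cohort, since software can mistake faint tissue for empty space. Standard anchoring retains WGA signal poorly, on top of the 64-fold dilution from expansion. Bright sections and well-retained plaque antibody therefore offer no assurance. Biotinylated WGA anchored through streptavidin acrylamide is brighter, but labs get differing results, so begin with a pilot.

1. Take three adjacent sections. Give one the usual stain, one the procedure below, and one that procedure without WGA. The last reveals endogenous biotin and nonspecific binding, which could be segmented as tissue.
2. Permeabilize mildly, incubate in 16.7 µg/mL biotinylated WGA for 20 hours at room temperature, and wash. The biotin provides a handle for the next reagent.
3. Incubate in 20 µg/mL streptavidin acrylamide for 20 hours at room temperature, then wash. This must precede gelation, because the reagent carries its own anchors into the forming gel. Avoid free biotin, which would occupy the sites needed for the dye.
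4. Treat with AcX to anchor the tissue proteins, then gel, digest and wash.
5. Incubate overnight in 6 µg/mL ATTO643 biotin to label the anchored streptavidin. Wash and expand.
6. Image all three at matched settings. The size of the gain isn't established, so judge it from these images.
7. Plot signal against depth, so that a dim interior isn't scored as missing neuropil. Dye-conjugated WGA reaches only a few tens of micrometers into mildly permeabilized, unexpanded tissue. If the center is dim, thinner sections or longer incubations are worth trying first.
8. Choose one preparation for both age groups. If both stains are dim, check staining and penetration before gelation. Keep the usual stain if it shows the structures you need. If it is dim and the streptavidin section is clearly brighter than both others, accept the two extra incubations and switch.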